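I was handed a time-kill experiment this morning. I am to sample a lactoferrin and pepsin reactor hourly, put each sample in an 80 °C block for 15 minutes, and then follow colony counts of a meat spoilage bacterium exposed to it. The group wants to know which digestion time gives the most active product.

Counting colonies won't recover activity lost in that block. Heating could remove most of it and make every time point look poor. Lactoferricin tolerates heat, but my mixtures may depend on other fragments. I'll stop the pepsin by stirring in 1 M NaOH gradually until each sample stays at pH 8.0. Since evidence for the loss is limited, I'll also heat half of each sample instead, match pH and salt, and compare killing at equal starting protein across independent digests. I won't reject any digestion time on heated samples alone.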